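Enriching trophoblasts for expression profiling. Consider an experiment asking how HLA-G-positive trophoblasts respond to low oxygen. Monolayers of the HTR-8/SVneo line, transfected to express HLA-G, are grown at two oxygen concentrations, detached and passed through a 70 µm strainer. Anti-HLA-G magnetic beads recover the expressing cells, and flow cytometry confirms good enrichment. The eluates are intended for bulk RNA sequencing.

Standard practice is to lyse everything eluted, which has the weakness that anything retained alongside the cells is sequenced too. With digested early villi, this includes multinucleated syncytiotrophoblast fragments bearing faint HLA-G staining, and these must first be identified microscopically and removed by size. Here the source is a monolayer of mononucleated cells, so no villous syncytium ever entered the preparation. Whole-eluate lysis is appropriate. Pellet the cells at 300 × g for 5 minutes at 4°C, wash once and extract RNA, handling both oxygen conditions alike.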